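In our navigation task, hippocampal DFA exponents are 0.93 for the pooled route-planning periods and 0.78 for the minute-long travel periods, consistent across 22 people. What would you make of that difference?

I'd suspect the pooling before interpreting it as hippocampal dynamics. Joining short task periods end to end tends to raise DFA exponents towards resting values, potentially by enough to explain your whole gap. The cause is uncertain, but splicing alters the rhythm of evoked responses and favours short fitting windows, where haemodynamic smoothness steepens the slope. The rise may not hold in a strongly engaged region, so measure it in your hippocampal data. Consistency across 22 people doesn't help, because everyone shares the same design bias. The travel value is shaky too, as a minute gives only 30 to 60 volumes at typical TRs.

The quickest test is to cut the travel data into pieces matching the planning periods in length, number and, where possible, spacing, then pool them and use identical small DFA windows over which both plots are straight. If 0.78 climbs towards 0.93, segmentation explains the gap. Also apply both sets of timings to resting data or simulated noise with one known exponent, and see what difference appears by construction. A null result there won't clear the pooling, since those signals can tolerate splicing better than task BOLD does.

If the gap survives, regress out the task responses, compare motion, and check whether it also appears in white matter and unrelated cortex. Demeaning each piece isn't a cure, since it removes real slow variance.

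A surviving, regionally specific effect would suggest stronger short-range autocorrelation during planning. Report the matched exponents as a comparative index, alongside similarly cut rest if available, and check lag-one autocorrelation within matched segments. A claim about scale-free dynamics would need several continuous minutes of each condition.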